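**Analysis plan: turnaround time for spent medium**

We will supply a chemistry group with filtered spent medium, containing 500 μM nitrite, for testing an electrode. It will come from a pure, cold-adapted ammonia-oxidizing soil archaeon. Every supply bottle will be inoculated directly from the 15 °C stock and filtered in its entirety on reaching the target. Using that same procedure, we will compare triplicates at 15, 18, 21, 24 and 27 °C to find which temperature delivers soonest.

The comparison will use one batch per temperature. First-batch rankings can mislead when the aim is sustained growth, because an archaeon of this type can slow over successive transfers at the temperature where it was initially fastest. Here, every bottle starts from the 15 °C stock and ends at the filter. No warmed cells are ever transferred, so first-batch performance is exactly the quantity we need.

Nitrite will be measured colorimetrically at inoculation and at regular intervals afterwards. The outcome for each bottle will be the number of days taken to reach 500 μM, including any lag. We will estimate that time by interpolating between the readings on either side of the target. Bottles still below it when the comparison ends will be recorded as not having reached it.

For each temperature, we will tabulate the three times with their mean and standard deviation. All supply bottles will then be incubated at the temperature with the shortest mean time to 500 μM.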